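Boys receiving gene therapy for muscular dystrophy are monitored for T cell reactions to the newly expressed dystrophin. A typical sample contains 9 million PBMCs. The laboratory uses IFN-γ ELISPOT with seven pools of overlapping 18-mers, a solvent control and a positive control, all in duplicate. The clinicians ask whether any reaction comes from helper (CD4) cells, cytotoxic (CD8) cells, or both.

**Question 1. How can this sample fill 18 wells for each subset?**

Pull out all the CD8 cells with beads, test them still attached, and use the remainder for CD4 responses. Attached CD8 cells perform roughly like CD4-depleted PBMCs without any added presenting cells, probably because they display peptide to their neighbours. The customary pair of depletions discards half of each subset and would fill only nine wells apiece. The direction matters, since CD4 cells selected on beads may yield around threefold fewer spots.

**Question 2. What is done at the bench, and why do the two assays get different doses?**

Take up the cells in 1.5 ml of PBS with 2% serum. Rock them for 20 minutes at 4°C with five to ten washed anti-CD8 Dynabeads for every CD8 cell expected. Apply the magnet, move the supernatant to a new tube, apply the magnet again, and spin down the free cells. Rinse the bead fraction twice. Resuspend each fraction in 1.8 ml of medium and seed 100 µl per well.

Each peptide should end up at 3.3 µg/ml in the bead wells and 0.33 µg/ml in the others. CD8 recognition of 18-mers fades below about 3 µg/ml, yet that much peptide may remove some two thirds of the CD4 signal, for unknown reasons. Culture for 24 hours and state counts per 500,000 original PBMCs.

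**Question 3. What must be verified before patients are tested?**

The CD4 penalties rest on very little evidence, and detection of faint CD8 responses is unproven. Using known responders, try several doses in each fraction with matched DMSO, and run attached CD8 cells beside CD4-depleted PBMCs from the same input. Look for more than 95% CD8 removal by flow cytometry. Check the attached cells with common viral CD8 epitopes, remembering that some children will have no response to them.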